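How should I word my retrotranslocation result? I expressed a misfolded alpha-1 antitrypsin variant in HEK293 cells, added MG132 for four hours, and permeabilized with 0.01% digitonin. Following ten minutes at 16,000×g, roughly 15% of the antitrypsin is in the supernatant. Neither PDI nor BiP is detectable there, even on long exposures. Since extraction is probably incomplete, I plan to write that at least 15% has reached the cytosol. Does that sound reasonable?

The usual approach equates a supernatant free of PDI and BiP with cytosol, but those markers report ER rupture and can miss transport vesicles. Such vesicles stay up at 16,000×g, carrying antitrypsin that never crossed back through a membrane. Your 15% is thus an upper bound on the free protein extracted, and you cannot say "at least."

The main fix is a further 30 minutes at 100,000×g and 4°C. Reserve some of the first supernatant and keep both pellets. You want the cleared extract positive for Hsp90 and negative for ERGIC-53, PDI and BiP. Next, give each supernatant 0.3 mg/ml trypsin for an hour at 4°C. Free antitrypsin should vanish, whereas enclosed material should vanish only when you add Triton X-100.

Your number is then cleared supernatant / (cleared supernatant + both pellets), adjusted for cell equivalents. It excludes aggregated and surface-bound protein, and it could be nearly unchanged or close to zero. Describe it as accumulation under proteasome inhibition, and show prior ER entry, such as signal peptide cleavage, before calling it retrotranslocation.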